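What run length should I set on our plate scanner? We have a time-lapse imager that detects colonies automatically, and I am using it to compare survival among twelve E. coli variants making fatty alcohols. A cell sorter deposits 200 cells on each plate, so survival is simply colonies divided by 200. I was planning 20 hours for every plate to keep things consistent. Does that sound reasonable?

Let the colony curves set the run length. Cells stressed by their product may take days to appear, with different delays for different variants, so a 20-hour cutoff rewards fast recovery and could discard your best survivor. Keep the agar from drying, move the plates to room temperature after the first night, and rescan daily. Plot cumulative colonies for each variant, and divide by 200 only once every curve has stayed flat for two days. Book at least five days, but treat that as a loosely supported estimate. Report time to plateau separately.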